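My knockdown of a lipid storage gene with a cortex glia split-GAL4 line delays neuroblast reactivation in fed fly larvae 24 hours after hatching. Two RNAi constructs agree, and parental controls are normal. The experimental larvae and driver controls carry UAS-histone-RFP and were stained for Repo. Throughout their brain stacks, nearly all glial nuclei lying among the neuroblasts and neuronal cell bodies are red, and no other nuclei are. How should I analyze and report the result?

Go ahead with the usual comparison and report a requirement in cortex glia. A driver's name misleads when the line also reaches other populations at the age and in the region being tested, since the phenotype could then come from any of them. Your stacks show that this has not happened. In the very brains you assayed, the reporter marks nearly all the glia in the cortex position and leaves surface glia, neuropil glia and neurons unmarked. There is no second population to exclude, so further mapping crosses are unnecessary.

Score the stacks blind to genotype, dividing reactivated neuroblasts by all neuroblasts in each hemisphere. If you imaged both hemispheres, average them so that each larva contributes one value. Compare each knockdown with its parental controls, and give the differences with confidence intervals.

Include an image of the RFP and Repo channels in the figure. You can then write, "The gene is required in cortex glia for timely neuroblast reactivation in the brains of fed larvae."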